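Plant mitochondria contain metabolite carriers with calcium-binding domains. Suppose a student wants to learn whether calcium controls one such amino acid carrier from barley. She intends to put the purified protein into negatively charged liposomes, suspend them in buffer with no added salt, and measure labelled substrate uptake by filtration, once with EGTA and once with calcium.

Put magnesium in both mixtures, at matched free concentration and pH. About 1.5 mM free is a starting point, since the amount needed is not established. With human citrin in such liposomes, unreplaced calcium removal can abolish uptake, and restoring calcium mimics regulation even without the sensor domain. The barley carrier may behave likewise, so a simple EGTA comparison is ambiguous. If magnesium restores uptake and erases the calcium effect, claim no regulation. Otherwise, try more magnesium, and attribute stimulation to the sensor only if it persists and an active sensor-free construct lacks it.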